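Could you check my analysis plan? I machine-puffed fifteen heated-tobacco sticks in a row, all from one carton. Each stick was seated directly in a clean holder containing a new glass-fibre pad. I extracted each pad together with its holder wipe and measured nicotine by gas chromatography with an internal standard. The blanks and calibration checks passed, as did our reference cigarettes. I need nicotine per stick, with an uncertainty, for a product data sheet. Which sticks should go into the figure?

Most people would average all fifteen, and that is the right choice here.

Stick order becomes a concern when successive aerosols travel through shared tubing and a filter to an online analyser. Condensate can build up along that route and hold back nicotine, so later sticks read low and late, even if cigarettes behave well. Only the earliest sticks on a clean path are then trustworthy. Your sticks each discharged straight onto a new pad, and you extracted the deposit itself. Nothing left by one stick lay in the sampling path of the next.

Go ahead as follows:

1. Multiply each blank-corrected extract concentration by the extraction volume and any dilution factor to obtain milligrams per stick.
2. Keep every stick unless you recorded a fault, such as a leak or an interrupted heating cycle.
3. Calculate the mean and the standard deviation, s. For fifteen sticks, the 95% confidence interval is the mean ± 2.145 × s/√15.
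4. Report these with the puffing regime, noting that they describe one carton.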